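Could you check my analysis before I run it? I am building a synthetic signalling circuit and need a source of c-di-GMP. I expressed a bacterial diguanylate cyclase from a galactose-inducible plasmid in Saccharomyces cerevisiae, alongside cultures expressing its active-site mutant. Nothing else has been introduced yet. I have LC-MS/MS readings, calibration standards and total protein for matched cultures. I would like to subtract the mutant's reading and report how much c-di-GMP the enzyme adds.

Your subtraction is suitable. A dead cyclase becomes a doubtful baseline when the host has its own c-di-GMP to lose. Bacteria can retain a pool after every annotated intact cyclase is deleted, sometimes supplied by pseudogenes, and expressing inactive protein can push that pool below detection. Only an empty vector gives the baseline there. Evidence for this is limited and varies between labs, so check it if you move the circuit into bacteria.

Your host is budding yeast, which has no known diguanylate cyclase. There is no resident bacterial enzyme for the mutant to interfere with, so proceed as planned.

1. Convert peak areas to amounts using your standards, and divide by total protein.
2. Subtract the mutant mean from the active mean, and calculate a confidence interval from independent cultures.
3. If the mutant is undetectable, state the detection limit, L. For an active reading A, the added amount lies between A − L and A.

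Report this as the c-di-GMP accumulated under your induction conditions.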